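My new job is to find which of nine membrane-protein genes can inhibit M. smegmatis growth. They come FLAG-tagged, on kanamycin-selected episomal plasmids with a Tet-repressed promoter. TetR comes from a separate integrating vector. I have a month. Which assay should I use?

I'm drawing yes-or-no answers from one expression system, and anything with a threshold stays silent when underdriven. Neuron labellers meet this: a dilution of activating vector that lights up hippocampal cells can leave Purkinje cells dark, probably because they need more copies to switch on. My dark cells would be inhibitors needing more protein than induction supplies, and I'd wrongly discard them.

Anhydrotetracycline can leave TetR repression partly intact, and neither more inducer nor less repressor reliably cures that. So besides induction plates, I'll transform all nine into TetR-free cells alongside empty vector, checking the same DNA in uninduced TetR cells. Inhibitors should lose at least a thousandfold in colonies per microgram, whereas tenfold means little. I'll count a gene if it repeatedly falls below 1% of empty vector or inhibits on induction.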